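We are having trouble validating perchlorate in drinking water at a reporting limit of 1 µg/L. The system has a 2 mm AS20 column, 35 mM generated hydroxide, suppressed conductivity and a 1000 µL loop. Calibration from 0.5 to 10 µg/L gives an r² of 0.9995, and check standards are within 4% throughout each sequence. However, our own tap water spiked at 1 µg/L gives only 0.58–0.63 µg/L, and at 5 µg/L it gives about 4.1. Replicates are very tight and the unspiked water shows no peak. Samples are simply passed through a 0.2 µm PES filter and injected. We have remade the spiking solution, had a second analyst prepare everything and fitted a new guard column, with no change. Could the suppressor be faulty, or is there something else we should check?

The suppressor is unlikely to be faulty, given your check standards. My best bet is a matrix effect: 1000 µL of tap water carries enough sulfate, chloride and carbonate to broaden the perchlorate peak and leave it on a tail, where integration loses area, especially at low concentrations. Not every system suffers this, so check yours.

Overlay a spiked sample and a standard at 1 µg/L. A broader, earlier peak or a sloping baseline supports this. Then spike tap water diluted fivefold to a final 1 µg/L, which should recover much better. In the same run, compare tap water spiked before and after filtration. Filter loss is less likely with PES, but if it shows up, discard the first few millilitres or change filters.

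If it is the matrix, first check the baseline placement and quantify by area. Then try 500 µL, aiming for 85–115% recovery at 1 µg/L with adequate sensitivity. Next, try barium, silver and hydrogen form cartridges in that order to remove sulfate, chloride and carbonate, taking a blank and a 1 µg/L spike through them too. The barium resin needs calcium, so add calcium chloride if yours is low or unknown. Matrix-matched calibration is simpler if your waters are all similar and your method permits it.

Should recovery remain low, use preconcentration with a matrix rinse as in EPA 314.1, two-dimensional IC as in 314.2, or mass spectrometry with labelled perchlorate. Whichever you choose, validate in your highest-conductivity water. Meanwhile, treat readings of about 0.6–1 µg/L in similar water as probably above 1 µg/L, pending confirmation.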